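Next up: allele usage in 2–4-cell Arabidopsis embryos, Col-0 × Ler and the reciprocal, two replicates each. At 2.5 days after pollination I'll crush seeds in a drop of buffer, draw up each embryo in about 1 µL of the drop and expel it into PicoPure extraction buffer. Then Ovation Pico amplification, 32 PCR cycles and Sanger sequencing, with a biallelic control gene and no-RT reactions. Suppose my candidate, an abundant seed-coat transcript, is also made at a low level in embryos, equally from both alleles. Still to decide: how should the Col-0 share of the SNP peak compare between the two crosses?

Let's start with the embryo alone, which would give us about 50% Col-0 in both crosses. Reading alleles this way works for a leaf or seedling because essentially all the RNA comes from one genotype. Does ours?

We have a few cells released by crushing much larger seeds, whose coats are purely maternal. Their RNA spills into the drop, and we transfer a microlitre of that drop without washing. An embryo this young occupies roughly ten picolitres, so we're collecting around a hundred thousand times its volume in dilute seed lysate. Even a thousandth of one seed coat could rival the embryo's contribution for a transcript that is abundant in the coat and scarce in the embryo. With several seeds in a small drop, we'd probably carry much more, and amplification will copy it all.

Would our controls warn us? The contaminant is RNA, so the no-RT reactions stay blank. The control gene can still look biallelic if it is well expressed in embryos and modestly in the coat. Both replicates share the same carryover.

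So we should expect the Col-0 share to be far above half, possibly near 100%, with Col-0 as mother, and far below half, possibly near zero, with Ler as mother. That would falsely suggest maternal expression in the embryo. Let's pass the embryos through several fresh drops with clean capillaries, then amplify an embryo-free sample of the last wash and check seed-coat-specific markers. With clean embryos, both crosses should approach 50%.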